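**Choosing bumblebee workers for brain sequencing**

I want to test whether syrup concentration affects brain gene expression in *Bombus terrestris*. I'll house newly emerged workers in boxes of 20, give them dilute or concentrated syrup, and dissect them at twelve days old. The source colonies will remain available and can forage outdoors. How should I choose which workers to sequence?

The natural first move is to take same-age workers from a couple of boxes. In honeybees, that falls short: caged workers turn nurse-like or forager-like by day 8, even in unlit incubators, and those states differ in some ten times as many brain genes as microbiota treatments do. An uneven mixture could obscure or impersonate a treatment effect.

That knowledge comes from laboratory honeybees aged 8–15 days, so check whether it carries over. Draw workers randomly from many boxes, weigh them, and save brains and carcasses at −80°C. Collect nursing workers and returning pollen foragers from your colonies too. Extract each gutted thorax and abdomen for ten minutes in hexane, evaporate to about 100 µL, and run GC–MS. Cluster the relative hydrocarbon peak areas with Ward's criterion on Euclidean distances.

See whether the two references separate, and whether your boxed bees divide between them. If so, classifying first and balancing states across syrups merits a small trial, though its value is unproven even in honeybees. Otherwise, sequence your random sample and treat the box as the replicate.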